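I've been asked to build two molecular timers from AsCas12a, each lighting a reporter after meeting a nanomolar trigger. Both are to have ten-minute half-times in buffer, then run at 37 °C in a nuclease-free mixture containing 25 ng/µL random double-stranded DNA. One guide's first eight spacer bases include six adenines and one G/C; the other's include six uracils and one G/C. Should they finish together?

Stray reporter digestion would be most people's worry, but the mixture is nuclease-free.

What catches my attention is that I'm tuning a process alone and then giving it company. Newcomers that occupy its machinery leave less for the original task. I remember that a second substrate can slow drug export through the transporter OCT1, possibly by accumulating inside the cell and blocking it there.

My machinery is the loaded enzyme, and the newcomers are sites with a PAM and matching seed. Both timers should run late, and I could easily blame any gap between them on bad trigger dilutions.

Equal expected decoy counts won't keep them together. It's an empirical finding, without a proven mechanism, that purine-rich, low-GC seeds tend to slow only about 1.5-fold, while uracil-rich ones slow severalfold. I expect roughly fifteen minutes for the first and considerably longer for the second. I'll redesign the second with at least five purines, mainly adenines, in those eight positions. Since exceptions occur, I'll then match the timers by triplicate, blank-subtracted half-times in the final mixture.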